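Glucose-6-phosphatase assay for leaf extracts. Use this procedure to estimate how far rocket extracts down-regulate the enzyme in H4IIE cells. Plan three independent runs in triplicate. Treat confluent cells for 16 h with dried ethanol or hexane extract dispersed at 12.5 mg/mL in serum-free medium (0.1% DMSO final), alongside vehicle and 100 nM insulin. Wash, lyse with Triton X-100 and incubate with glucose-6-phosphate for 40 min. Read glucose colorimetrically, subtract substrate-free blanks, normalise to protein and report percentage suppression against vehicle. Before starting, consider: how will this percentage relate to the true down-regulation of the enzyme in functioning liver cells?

Glucose-6-phosphatase is embedded in the endoplasmic reticulum membrane, and its level depends on continued transcription and translation. The assay measures the activity remaining in the lysate. Regulated repression, as caused by insulin, lowers that activity, but so can failing protein synthesis, membrane damage and cell death.

The dose makes this distinction important. At 12.5 mg/mL, the medium is 1.25% crude extract, roughly a hundred times the concentrations commonly used on cultured cells. Hexane extract is largely lipid and pigment and will form droplets or deposits at this loading, while ethanol extract can carry phenolics and reactive isothiocyanates. Even a constituent present at 0.1% by mass, with a molecular weight near 200, would reach roughly 60 μM. Sixteen hours of this exposure, without serum to bind such compounds, is likely to injure the cells.

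The controls do not separate injury from regulation. The vehicle accounts only for DMSO, insulin shows that healthy cells respond, and the blanks correct for background glucose and colour. Protein normalisation compensates for cells that wash away, but damaged cells that remain attached still contribute protein while losing enzyme activity. Replicate runs will reproduce the same bias.

The percentage will therefore probably overstate true down-regulation, and a large apparent suppression could occur with no specific regulation at all. The size of the error cannot be recovered from these readings.

Before the main experiment, run a dilution series of each extract from about 0.01 mg/mL upwards under the same 16 h serum-free conditions. Measure LDH release and cellular ATP, with cell-free extract blanks, and inspect the monolayers. Report suppression only at doses that retain about 90% or more of vehicle viability, and confirm down-regulation by a fall in G6pc mRNA against stable reference transcripts. Treat suppression that appears only as viability falls as toxicity.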